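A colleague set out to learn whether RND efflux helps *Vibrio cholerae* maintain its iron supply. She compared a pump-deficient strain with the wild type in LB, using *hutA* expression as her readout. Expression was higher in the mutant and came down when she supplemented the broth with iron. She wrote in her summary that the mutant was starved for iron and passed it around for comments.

The data establish increased *hutA* expression, but they leave iron status undetermined. Besides being repressed by Fur, this gene is strongly induced by the Cpx envelope stress system, which is the leading explanation in an RND mutant.

The supplementation looks like confirmation, yet both explanations predict it. Retained vibriobactin appears to trigger Cpx, and extra iron presumably removes the trigger by repressing its synthesis. Eliminating synthesis with a *vibF* deletion quiets Cpx as well.

Two additions would make the work decisive. First, she should measure Fur targets from other operons, such as *irgA*, *tonB1* and *vibF*, because starving cells should raise them together. Second, she should repeat the comparison with *cpxR* removed from both strains. A *cpxP* reporter would verify Cpx activation, and a chelator control would show that her assays can register shortage.

Should the other targets be flat and the *hutA* difference disappear, her summary should report CpxR-dependent expression with no sign of iron limitation in LB. That would still leave open starvation in other media or local iron loss from respiratory proteins.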